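# Assigning single-nuclei tumor profiles to bulk-defined subtypes

In frozen pheochromocytoma and paraganglioma, a pseudo-bulk profile summed from all nuclei generally clusters with the same tumor's bulk profile on a UMAP. Sometimes, however, counts from normal nuclei pull it away, and summing only neoplastic nuclei restores the match. Stromal and immune content ranges from almost none to about three quarters of nuclei.

Results differ between labs, so build both profiles and check them on your own data. The benefit isn't established for other tumor types, other classifiers, or subtypes defined mainly by stromal or immune expression, a signal that neoplastic-only profiles discard.

One workable procedure starts by identifying neoplastic nuclei with markers and confirming them by inferred copy number. Sum counts per tumor, once for all nuclei and once for neoplastic nuclei only. Quantile-normalize both sets to the reference's target distribution.

To correct platform effects, fit each reference gene against batch and driver genotype, giving zero weight to samples of unknown genotype or in the cluster with adrenal cortex admixture. Within each new set, calculate each gene's offset as mean(expression − reference coefficient for that sample's genotype), and subtract it.

Use reference genes with no missing values and a coefficient of variation more than 3 median absolute deviations above the median. Impute genes missing from new profiles using the mean of the 15 nearest bulk samples by cosine distance. Mean-center, project into the fixed reference embedding with uwot's umap_transform, and read provisional subtypes from neighboring bulk samples. Workable reference settings are n_neighbors = 15, min_dist = 0.1, n_epochs = 1000, metric = "cosine" and nn_method = "annoy".

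Compare both profiles with matched bulk by subtype call and correlation, then decide:

- If both match equally well, use either.
- If one matches better across tumors, use that one.
- Without matched bulk, accept calls on which both profiles agree. Where they disagree, inspect the normal cells and subtype markers, and mark the call uncertain.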